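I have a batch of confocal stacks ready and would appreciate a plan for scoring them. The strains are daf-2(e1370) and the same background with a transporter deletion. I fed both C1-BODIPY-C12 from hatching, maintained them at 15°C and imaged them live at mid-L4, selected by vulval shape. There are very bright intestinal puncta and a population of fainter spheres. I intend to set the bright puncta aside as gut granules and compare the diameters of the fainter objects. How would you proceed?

A hasty analysis that pooled every fluorescent object would mix gut granules into your droplet sizes, so your planned separation is sensible.

Excluding bright objects goes wrong in newly formed daf-2 dauers, where they are mostly lipid droplets. At that stage, you would test their identity by looking for the same pattern in a granule-deficient strain such as daf-2; glo-4. Your worms carry daf-2, but they grew at 15°C and reached L4. They are late non-dauer larvae, and the ordinary interpretation applies.

Go ahead as follows:

1. Choose the same intestinal region in each animal and subtract background consistently.
2. Set an intensity cutoff for the bright puncta using control images, then apply it to both strains with the genotypes hidden.
3. Inspect the masks, and measure each remaining sphere in its widest optical section.
4. Compare genotypes using one summary value per worm.

Describe the excluded puncta as presumed gut granules. Because droplets label weakly at L4, use a fixed stain if their edges are too faint to trace.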